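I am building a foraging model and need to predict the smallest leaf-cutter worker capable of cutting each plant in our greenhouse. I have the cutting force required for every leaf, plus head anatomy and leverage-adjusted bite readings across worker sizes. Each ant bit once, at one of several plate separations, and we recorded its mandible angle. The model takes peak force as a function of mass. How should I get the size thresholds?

Most people would convert all bites with one force-angle curve and read thresholds off the resulting regression. However, the strongest angle can change with size. Wide-gaping small workers may already be near peak, so boosting them would credit them with leaves they cannot cut.

Fit the optimum separately by size class using your anatomy and readings, and test its trend with mass, since evidence for such shifts is limited. Divide each reading by the fraction of peak on its own class's curve. Then fit F = aM^b and calculate each threshold as (required force/a)^(1/b).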